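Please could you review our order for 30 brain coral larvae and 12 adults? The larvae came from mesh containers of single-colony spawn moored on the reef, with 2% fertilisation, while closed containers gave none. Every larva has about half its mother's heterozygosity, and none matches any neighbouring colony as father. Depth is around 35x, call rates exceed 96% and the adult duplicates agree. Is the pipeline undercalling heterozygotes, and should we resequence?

I wouldn't resequence, as the pipeline is probably right. Half the mother's heterozygosity with no matching father is just what self-fertilisation predicts, and some brain corals self at low rates, so it could account for your whole 2%. At 35x with those call rates, losing half the heterozygotes in every larva would be surprising, although adult duplicates don't test for problems with tiny larval DNA inputs.

Check first with the reads you have. Rerun paternity with selfing allowed and each mother included as a candidate father. Where the mother is confidently homozygous, count larval alleles she lacks. An outside father, even an unsampled one, would contribute many, whereas selfed larvae should show only background error. Then plot larval genotypes along the genome at her heterozygous sites. Real inheritance gives long homozygous blocks alternating with heterozygous blocks that have balanced reads. Dropout gives scattered losses associated with low depth or skewed allele balance.

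The main alternative is parthenogenesis in which products of one meiosis fuse, which can also leave about half the heterozygosity with only maternal alleles. Its usual forms consistently retain or lose heterozygosity around centromeres, so line up all 30 larvae. Retention near 50% throughout favours selfing, while shared peaks or troughs on each chromosome favour parthenogenesis. You'll need a reasonably contiguous reference for this.

The empty result from closed containers doesn't exclude selfing. The barrier to self sperm seems to weaken as gametes age, so a count at three hours can miss it, and colonies may differ in their ability to self. Check when those containers were scored and whether they came from the same mothers. Stale water or poor mixing could also have suppressed it, and at 2% you would see no embryos in 100 eggs about 13% of the time. However, mesh also admits outside sperm, which might trigger development without contributing DNA.

At the next spawning, compare intact bundles in filtered seawater with thoroughly washed eggs given no sperm, their own colony's sperm or another colony's sperm. Use the same mothers and several hundred eggs per replicate, match the agitation and score everything at three hours, six hours and the next morning to catch delayed selfing.

If you do find scattered dropout, make fresh libraries from three or four larvae and their mother before ordering all 42, because deeper sequencing won't recover alleles missing from a library.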